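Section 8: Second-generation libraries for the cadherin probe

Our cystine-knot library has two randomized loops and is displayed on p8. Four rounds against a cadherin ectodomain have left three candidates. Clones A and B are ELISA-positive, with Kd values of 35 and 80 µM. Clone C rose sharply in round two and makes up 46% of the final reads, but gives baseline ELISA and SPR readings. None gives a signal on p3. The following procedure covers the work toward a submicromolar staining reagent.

1. Take both A and C forward. This choice matters most, because requiring a positive assay could discard the better parent. Avidity over repeated rounds can enrich binding below both detection limits, and starting affinity need not predict room for improvement. Record C as "strongly enriched, binding unconfirmed, provisional parent." Evidence for such parents is thin, and C could still be a fast grower.

2. Titrate C phage to find a usable signal, then add peptide A as a competitor. Inhibition suggests overlapping sites. Without inhibition, C may still bind elsewhere.

3. Replace each non-cysteine position of C individually with an NNK codon, including the loops never randomized. Pool the variants, pan for about two rounds and sequence. This maps the peptide without a measurable Kd.

4. Compare each amino acid's frequency at each position before (F0) and after (F1) selection. Score gains as (F1−F0)/(1−F0) and losses as (F1−F0)/F0. Conserved positions may support binding or folding, while preferences in untouched loops suggest additional contacts.

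5. Pan without target in parallel. Drop C if recovery and preferences are unchanged, since its enrichment then does not depend on cadherin.

6. Fully randomize the untouched loops in separate libraries, holding the two original loops fixed. Select on p8, because these weak binders may be lost without avidity.

7. Transfer about ten improved clones to monovalent p3 and keep those above twice ELISA background. If none is detectable, continue on p8 or switch parents.

8. Build p3 libraries from the survivors. Randomize promising secondary loops fully and the original loops softly, using 70:10:10:10 nucleotide mixtures. This mutates each original residue about half the time, allowing refinement while retaining much of the binding motif.

9. Confirm several descendants as folded synthetic peptides by SPR, because clones that look alike by ELISA can differ well over tenfold in Kd.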